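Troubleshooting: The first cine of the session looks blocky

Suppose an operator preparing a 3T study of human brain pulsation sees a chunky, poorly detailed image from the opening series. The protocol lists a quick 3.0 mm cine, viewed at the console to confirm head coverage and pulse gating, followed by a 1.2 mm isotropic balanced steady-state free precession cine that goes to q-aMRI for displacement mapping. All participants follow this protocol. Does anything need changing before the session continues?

Cause. The blocky appearance is normal for 3.0 mm voxels.

When it would matter. Coarse voxels cause trouble when motion is calculated from them. With this kind of brain cine, q-aMRI yields higher displacements once voxels exceed roughly 1.8 mm, and equalising the matrix and physical smoothing does not remove the rise. Mixing such estimates with those from finer scans can make some participants seem to have stronger pulsation.

What applies here. The opening series is only used to check coverage and gating. No displacement is estimated from it, so its voxel size cannot affect the results. Every measurement comes from the 1.2 mm series, which is within the recommended 1.2 to 1.8 mm range and is the same for everyone. Sharpening the preview would just use up scanner time.

Action. Look through the quick cine and confirm that the head is covered and the pulse trigger is working. Adjust the positioning or sensor if needed. Then run the 1.2 mm acquisition, send it through the usual processing, and leave the protocol as written.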